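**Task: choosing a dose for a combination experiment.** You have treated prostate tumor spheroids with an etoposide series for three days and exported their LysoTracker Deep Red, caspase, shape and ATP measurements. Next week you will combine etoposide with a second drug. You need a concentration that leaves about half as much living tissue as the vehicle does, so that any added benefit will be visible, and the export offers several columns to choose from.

**Use total Deep Red fluorescence as your viability curve, and find where it falls to half of vehicle.** The dye accumulates in living outer tissue, so the total should decline alongside ATP. Do not expect a senescence peak first. Arrest adds little to mean brightness and leaves a smaller spheroid. Caspase activation and loss of shape can require severalfold more drug, so a dose chosen from them may leave little tissue for the second agent to affect.

Work through these checks before fixing the dose.

1. **Check the controls.** Spheroids wider than about 450 µm can have apoptotic cores without treatment. Seed fewer cells if necessary.
2. **Check the staining.** The caspase-3/7 probe should accompany the drug, with 20 nM Deep Red added after treatment. Use an uptake time course to set one reading time, usually around eight hours.
3. **Check apparent growth.** Review total and mean fluorescence beside area and perimeter²/(4π × area). If that index rises above one as area expands, suspect disintegration.
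4. **Check for two steps.** Divide by vehicle values and give each downward phase its own EC50, midway between its top and bottom. A shallow first step usually reflects reduced growth, and its EC50 will leave more than half of the tissue.
5. **Check ATP from the same wells.** Expect EC50 values within roughly twofold. Either readout can show a response that the other misses, so inspect both curves.
6. **Check what the dose does.** Locate where final ATP matches pretreatment ATP from spare wells. Lower doses are provisionally cytostatic, especially with intact shape, retained brightness and little caspase. Higher doses are provisionally cytotoxic, especially with dimming and caspase activation.

This behavior is documented only narrowly, for exposures of two to four days. Repeat the ATP comparison if you change the line, dye or duration, or if the partner drug acts on lysosomes.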